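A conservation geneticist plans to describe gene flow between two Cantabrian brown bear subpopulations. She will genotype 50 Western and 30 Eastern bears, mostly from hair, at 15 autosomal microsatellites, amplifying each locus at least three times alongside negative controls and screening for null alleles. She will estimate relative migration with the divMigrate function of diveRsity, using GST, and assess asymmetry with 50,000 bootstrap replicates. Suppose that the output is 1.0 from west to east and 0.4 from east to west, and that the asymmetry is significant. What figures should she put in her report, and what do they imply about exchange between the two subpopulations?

She should report relative migration of 1.0 from west to east and 0.4 from east to west, stating that the estimates use GST and that the asymmetry was significant with 50,000 bootstrap replicates. They imply exchange in both directions, predominantly eastward, with westward gene flow estimated at about 40% of the eastward level.

The function scales its estimates to the largest, so 1.0 simply marks the stronger direction. The figures are therefore relative measures of gene flow accumulated over generations, and do not give numbers or proportions of migrating bears.

Might another statistic have told a different story? Jost's D weights diversity differently and could shift the 0.4, which is why she should name GST. However, each option compares the same two sets of allele frequencies with the same hypothetical migrant pool, so a reversal is mainly a concern when the two directions are nearly equal. A significant 2.5-fold difference across 15 carefully replicated loci supports reporting the west as the main source and the east as the main recipient.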